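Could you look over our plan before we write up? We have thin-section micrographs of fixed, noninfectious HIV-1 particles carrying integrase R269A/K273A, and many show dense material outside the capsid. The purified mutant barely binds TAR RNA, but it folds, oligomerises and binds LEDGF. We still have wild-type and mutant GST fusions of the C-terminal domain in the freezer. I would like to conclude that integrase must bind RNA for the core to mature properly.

That conclusion would blame RNA for a defect that another lost interaction could explain. The same C-terminal residues bind the host protein INI1/SMARCB1, and R269A/K273A impairs both interactions about equally. Your controls miss this because the protein can stay folded and LEDGF binds elsewhere.

Thaw your fusions and run parallel Alpha assays against biotinylated TAR and His-SUMO-tagged INI1 residues 183–304. Choose subsaturating concentrations from wild-type titrations. Use about 100 mM NaCl, since 500 mM weakens RNA binding while sparing INI1 binding. Add W235F, which keeps both interactions, and W235E, which loses both.

For each partner, calculate retained binding as (mutant − background)/(wild type − background). An RNA-selective mutant must keep INI1 binding near wild type, judged against W235F and replicate variation. Check competition in both directions with the wild-type domain, then confirm the binding result by pull-down with full-length integrase.

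Expect your mutant to lose both partners. Keep the micrographs, and write that the shared surface matters for maturation. Naming RNA as the cause requires a mutant that separates the functions, or independent evidence.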